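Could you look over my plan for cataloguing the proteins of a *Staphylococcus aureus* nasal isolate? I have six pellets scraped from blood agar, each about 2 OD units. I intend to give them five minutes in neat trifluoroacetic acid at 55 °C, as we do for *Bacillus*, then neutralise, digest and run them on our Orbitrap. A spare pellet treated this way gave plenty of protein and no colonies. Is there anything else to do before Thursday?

People usually trust sterile plates and a normal protein yield, but neither demonstrates proteome coverage. In *S. aureus*, your acid treatment can pass both checks and still lose about two-thirds of the peptide identifications available from bead-beating. Plan to bead-beat in 2% SDS, with SP3 cleanup before digestion.

The loss is poorly characterised across strains, so if you prefer acid, first divide one culture of your isolate between both methods, three preparations each. Inject equal peptide amounts under identical settings, with match-between-runs off. Keep acid only if peptide identifications are comparable.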